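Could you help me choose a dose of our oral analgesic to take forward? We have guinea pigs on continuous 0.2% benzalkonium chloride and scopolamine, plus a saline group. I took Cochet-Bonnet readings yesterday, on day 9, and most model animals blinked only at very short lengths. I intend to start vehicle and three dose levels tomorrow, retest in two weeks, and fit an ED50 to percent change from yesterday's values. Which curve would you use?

Change the schedule before choosing a curve. Your readings fall in a temporary numb phase, probably caused by acute injury. Under continued induction, these corneas become hypersensitive by about day 21. Against day 9, even an effective dose could appear to increase sensitivity.

1. Hold the analgesic and maintain induction, with veterinary eye checks and humane endpoints for worsening ulcers.
2. Repeat the baseline on day 21. That date has only one laboratory's support, so verify that animals are more sensitive than saline controls, remain dry-eyed, and have little remaining edema or ulceration. If they do not qualify, reassess welfare and retest later.
3. Randomize, then treat from day 22 to day 35 with both inducing agents continuing.
4. Using final filament lengths, calculate percent reversal as 100 × (vehicle mean − treated value) / (vehicle mean − saline mean). Use same-day controls, because vehicle readings tend to climb toward the 60 mm ceiling.
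5. Fit a sigmoid against log dose, accepting that three doses give only a rough ED50. Reject any dose that worsens the cornea, since damage also shortens readings.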